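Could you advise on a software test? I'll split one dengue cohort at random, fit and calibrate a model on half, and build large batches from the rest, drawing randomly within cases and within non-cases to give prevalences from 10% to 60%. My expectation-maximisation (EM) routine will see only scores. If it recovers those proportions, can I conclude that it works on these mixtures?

Estimating prevalence with the diagnoses hidden does make me pause. EM treats each group's score distribution as known, and a mistake in something treated as known contaminates whatever gets estimated. In perfusion MRI, for instance, assuming that cerebrospinal fluid gives no signal inflates the blood flow assigned to grey matter. Between real hospitals, changes within the groups are probably what makes EM overstate dengue prevalence.

Your batches, though, draw cases from the same population as the training cases, and likewise for non-cases. Apart from sampling noise, only the proportion changes. This is label shift, exactly the condition under which EM with a calibrated model is valid.

So yes, go ahead as designed. Plot estimated against constructed prevalence, and take agreement within sampling error as evidence that your routine works under label shift.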